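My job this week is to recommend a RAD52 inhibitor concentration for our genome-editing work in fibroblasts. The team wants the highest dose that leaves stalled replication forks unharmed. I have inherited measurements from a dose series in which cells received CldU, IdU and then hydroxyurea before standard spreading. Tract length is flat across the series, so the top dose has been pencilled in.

A quick approval could pass a damaging dose, because forks stripped of one nascent strand still stain through the other. I will rerun the series, treating permeabilised cells with S1 nuclease (20 U/mL, 30 minutes, 37°C) or buffer before spreading, so that any lone strand is removed. Shortening that requires S1 and disappears with 50 µM mirin will count against a dose. I will recommend the highest concentration whose digested IdU tracts match digested vehicle controls. Support for this effect is still slim, so I will replicate before deciding.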